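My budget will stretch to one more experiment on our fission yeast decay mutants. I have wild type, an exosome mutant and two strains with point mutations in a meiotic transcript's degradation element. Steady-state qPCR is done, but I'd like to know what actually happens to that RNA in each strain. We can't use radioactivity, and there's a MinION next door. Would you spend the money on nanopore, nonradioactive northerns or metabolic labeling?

I'd spend it on northerns. With one transcript and four strains, they affordably show whether the accumulating RNA is normal length, hyperadenylated, read through or truncated.

1. Grow three cultures per strain to mid-log phase and extract with hot acid phenol. If the exosome allele is conditional, shift all strains identically.
2. Run 10 to 20 µg of total RNA on a 1.2% formaldehyde gel, transfer to positively charged nylon, and hybridize a DIG-labeled antisense riboprobe at 68°C. Keep the probe clear of your mutations and use rRNA for loading.
3. Include samples treated with RNase H and oligo(dT). A smear that collapses indicates long poly(A) tails, while a persistently longer band suggests readthrough or retained introns. Adding a gene-specific oligo about 300 nucleotides from the 3′ end improves tail resolution.

If this is an Mmi1 target, I'd expect hyperadenylated RNA in the exosome mutant and more normal mRNA in point mutants that escape recognition. Test the probe on exosome mutant RNA first, since wild type may be blank.

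Choose 4-thiouracil labeling with qPCR instead if you specifically need synthesis and decay rates, though very unstable RNA needs pulses of just a few minutes. Nanopore is better for exact ends and tail lengths across many targets, but yours may get few reads, and standard direct RNA libraries miss untailed intermediates.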